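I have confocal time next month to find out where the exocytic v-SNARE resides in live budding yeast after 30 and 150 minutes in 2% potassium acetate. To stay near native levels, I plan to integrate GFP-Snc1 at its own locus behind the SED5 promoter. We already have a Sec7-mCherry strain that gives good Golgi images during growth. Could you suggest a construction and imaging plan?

Make GFP-Snc2 your main reporter, and pair it with Drs2 bearing three C-terminal mCherry copies. Use your intended design, with one N-terminal GFP and the SED5 promoter, at the SNC2 locus.

The paralogs behave differently at this dosage. Hardly any starved cells retain Snc1 foci, even with tandem GFP, whereas Snc2 remains conspicuous on a few enlarged trans-Golgi puncta. Build the Snc1 strain only as a comparison. Drs2 is the safer landmark because it is embedded in the membrane. Acetate displaces some peripheral Golgi proteins, so good Sec7 images during growth do not validate it for starvation.

Begin with growing cultures, looking for roughly five Drs2 puncta per cell. At your two starvation times, expect one to three larger ones. Record how many cells have foci in each channel, then calculate Pearson correlations. Take whole-cell stacks about ten seconds apart, since overlap fluctuates.

These expectations come from a single background, and Snc2 overlap with Drs2 is inferred through Tlg2. If yours is ambiguous, check against N-terminally tagged Tlg2.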